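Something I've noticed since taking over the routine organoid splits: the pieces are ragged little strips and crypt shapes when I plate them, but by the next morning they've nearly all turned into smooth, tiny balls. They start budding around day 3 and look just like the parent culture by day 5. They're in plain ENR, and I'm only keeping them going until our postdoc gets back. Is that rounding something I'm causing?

That rounding is normal, and you aren't doing anything wrong. When you break up an organoid, each piece is a torn sheet of epithelium with exposed edges. Within hours those edges seal around a small lumen, and a little fluid collects inside, giving you a smooth ball by morning. Buds then form as the stem and Paneth cells organize into new crypts. Budding around day 3 and looking like the parent culture by day 5 is just what healthy small intestinal organoids should do in ENR.

I'd carry on with the same split ratio and handling. Change the medium every two to three days and passage about every five to seven, usually at 1:3 to 1:5. Some dark material in the centers is just shed cells, but split before most of the lumens are packed with it or the organoids start spilling debris. It's also normal for a few of the smallest fragments to die after plating.

Roundness would only be worth looking into if it persisted. If they kept swelling into large, thin-walled cysts with no buds by day 5, I'd check whether someone had swapped in medium containing Wnt or CHIR. If they stayed tiny, stopped budding and darkened, I'd make fresh ENR with a new R-spondin aliquot, since weak growth factors are a common cause. Keeping complete medium in the fridge for no more than a week or two, and warming only what you need, helps prevent that.

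While they're looking good, take a picture on days 1, 3 and 5 so you have a reference for later splits and something to show the postdoc. If there isn't already a frozen stock, banking a couple of vials is cheap insurance.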